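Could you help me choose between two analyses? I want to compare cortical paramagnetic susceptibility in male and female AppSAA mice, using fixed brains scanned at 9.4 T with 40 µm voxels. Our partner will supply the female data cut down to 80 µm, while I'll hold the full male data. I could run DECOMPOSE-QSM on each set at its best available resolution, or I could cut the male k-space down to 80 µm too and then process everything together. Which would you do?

Using the best available resolution is the usual choice, but here it ties voxel size to sex. In fixed AppSAA cortex, downsampling and rerunning this pipeline increases the paramagnetic mean and reduces the diamagnetic magnitude. Your females could look richer in iron even if the sexes were identical.

Ask your partner for the complex data and the exact cropping procedure, and apply that procedure to the males without changing the field of view. Then send every brain through the same phase unwrapping, background removal, inversion and decomposition. Don't just average the finished male maps, as they would still have passed through those stages at 40 µm. Compare corresponding cortical regions, leaving out prominent vessels and artifacts.

You can see how much the mismatch would have mattered by also processing the males at 40 and 120 µm and following both components in identical regions. Matching leaves any bias related to plaque size or load, so note whether those differ by sex.

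Take the second option and make your comparison at 80 µm.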